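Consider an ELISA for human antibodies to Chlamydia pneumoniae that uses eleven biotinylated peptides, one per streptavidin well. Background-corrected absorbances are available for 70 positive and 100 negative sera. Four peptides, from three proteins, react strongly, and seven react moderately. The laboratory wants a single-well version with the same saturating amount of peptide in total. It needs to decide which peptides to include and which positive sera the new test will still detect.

Begin with what absorbance measures, which is antibody that survives washing. An IgG attached by both arms survives better than one attached by a single arm.

A saturated well has a fixed number of sites. With N equimolar peptides, a given neighbor of a bound peptide is identical with probability about 1/N. That is one in four for four peptides and one in eleven for the full panel. Opportunities for two-armed binding thus decline with N, however greatly antigen outnumbers antibody. This is the probable, unproven reason that signals fail to add.

Let B be a serum's best individual signal and M its mixed signal. Define retention as R = M/B, which is typically below one. If the mixture's cutoff is C, detection requires RB > C, or

B > C/R.

Adding peptides tends to lower R and may raise C, so the required B climbs. Strong responses usually still clear it, costing a few points of sensitivity. Moderate responses often do not, and the cost can reach twenty points or more. The procedure follows from this inequality.

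1. Because large B is the main protection, rank peptides by strength and recognition frequency, discounting near-cutoff coverage.
2. Because small N favors retention, begin with the four strong peptides, each at a quarter of the total.
3. Because R must reflect mixing alone, measure M and B on the same sera with the same conjugate and substrate, subtracting each serum's no-peptide background. Include weak and single-peptide reactors.
4. Because C belongs to the mixture, determine it anew from negative sera.
5. Estimate typical R, separately for weak reactors, and mark sera with B below C/R as at risk.
6. Because a fifth peptide dilutes the first four, add it only if gains exceed losses at matched specificity.
7. Because selection flatters performance, confirm on independent sera against separate wells and the best single peptide. Keep separate wells if the loss is unacceptable.

This argument does not give a numerical value for R. Small mixtures behave differently across laboratories, so measure it for each one.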